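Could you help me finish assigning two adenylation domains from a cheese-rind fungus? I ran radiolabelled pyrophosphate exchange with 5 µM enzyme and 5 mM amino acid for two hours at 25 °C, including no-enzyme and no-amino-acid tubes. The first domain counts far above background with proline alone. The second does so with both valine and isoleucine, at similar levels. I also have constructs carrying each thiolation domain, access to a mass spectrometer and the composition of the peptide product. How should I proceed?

A rushed report would declare whichever of valine and isoleucine counted higher to be the second domain's substrate. Two-hour endpoints provide only a ranking, and substrates with quite different rates can finish close together.

Your choice of assay is sound, though. Exchange can miss a functional domain whose adenylation is effectively irreversible, which is why a flat profile should be rescreened by hydroxylamine trapping. Both of your domains label ATP strongly, so the reverse reaction is working and you have no need for trapping.

1. Subtract the matching no-enzyme count from every reaction. Keep candidates that stand clearly above the no-amino-acid tube.

2. Express each result as 100 × net signal / highest net signal, treating the two domains separately. You can provisionally give proline to the first.

3. For the second, run short exchange time courses with valine and isoleucine at matched concentrations. Use less enzyme if necessary to stay in the linear range, and compare the initial slopes. If they remain similar, report that it accepts both.

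4. Make sure the thiolation domains are phosphopantetheinylated. Incubate each construct with its candidate, ATP and magnesium, then measure its intact mass beside a sample given no amino acid.

5. Look for a gain of n × (amino acid mass − 18.01 Da), where n is the number of residues attached. One residue adds about 97.1 Da for proline, 99.1 Da for valine or 113.2 Da for isoleucine. Single loading is usual. Should you see multiples, repeat with about two equivalents each of amino acid and ATP per protein to reveal it.

6. Compare the assignments with your product's composition, bearing in mind that one domain can supply more than one residue. Where exchange, loading and composition agree, you can write up the assignment.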